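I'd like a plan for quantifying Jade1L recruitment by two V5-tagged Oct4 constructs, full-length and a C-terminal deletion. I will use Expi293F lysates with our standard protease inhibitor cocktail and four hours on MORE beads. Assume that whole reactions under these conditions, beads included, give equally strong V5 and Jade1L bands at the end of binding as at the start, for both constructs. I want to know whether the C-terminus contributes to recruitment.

Your standard cocktail is enough. The worry in comparisons like this is that a truncated protein degrades while the beads incubate and then looks like a weak binder. Oct4 without its first 130 residues appears to suffer that fate in Expi293F lysate, and 20 µg/mL MG-132 is the usual precaution. But your start and end samples contain the entire reaction, and both baits and the partner are undiminished. That is a direct measure of survival, so there is no loss for another inhibitor to prevent.

1. Express Jade1L with full-length Oct4, with the deletion, and by itself. The last sample is needed because Jade1L from these cells binds MORE beads weakly without Oct4.

2. Lyse in the cold with your cocktail, exactly as you intend, and keep a measured fraction of each lysate as input.

3. Incubate with equal amounts of MORE beads for the planned four hours at 4 °C. A workable binding buffer contains 100 mM KCl, but if yours differs, keep the one in which your proteins hold steady.

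4. Wash three times at the binding salt concentration and elute in SDS sample buffer.

5. Blot inputs and eluates for V5 and Jade1L, keeping the signals within the linear range of detection.

6. Divide bound Jade1L by input Jade1L in each sample. Take particular care here, because full-length Oct4 lowers co-expressed Jade1L, and your two lysates may start with different amounts. Subtract the ratio of the Jade1L-only sample from each result.

7. Check that the beads recovered similar amounts of the two baits and that binding is below saturation. Adjust the amount of lysate if necessary.

If the deletion gives a reproducibly lower corrected ratio, conclude that the C-terminus contributes to recruitment. If the ratios match, conclude that it is dispensable in this assay.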